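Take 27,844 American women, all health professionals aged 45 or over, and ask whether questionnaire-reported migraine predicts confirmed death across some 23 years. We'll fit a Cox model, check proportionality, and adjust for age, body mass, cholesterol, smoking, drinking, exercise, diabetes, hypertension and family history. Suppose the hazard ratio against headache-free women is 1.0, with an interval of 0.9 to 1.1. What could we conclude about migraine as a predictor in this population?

We could conclude that reported migraine is not a meaningful predictor of overall mortality in these women once the usual risk factors are known. Our best estimate is no difference in death rate, and the interval is compatible with about 10% lower to 10% higher, which weighs against any substantial excess.

We might wonder whether leaving out income and education has hidden an association. To do so, they would have to differ appreciably between women with and without migraine and strongly affect mortality beyond the factors already in our model. Here everyone is a health professional, which narrows the socioeconomic range, and we already adjust for smoking, weight, exercise, diabetes and hypertension, through which much of that influence runs. As a rough illustration, if disadvantage raised the remaining death rate by half and affected 25% of one group against 20% of the other, it would shift our ratio by only about 2%. The likely direction also matters: if migraine goes with disadvantage, the omission would make migraine look more harmful, so it would not be concealing excess deaths. In any case, we are asking whether migraine adds predictive information to these risk factors, which does not require us to isolate a causal effect.

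We would therefore report that, among female health professionals aged 45 or over, those with migraine died at about the same adjusted rate as headache-free women over some 23 years.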